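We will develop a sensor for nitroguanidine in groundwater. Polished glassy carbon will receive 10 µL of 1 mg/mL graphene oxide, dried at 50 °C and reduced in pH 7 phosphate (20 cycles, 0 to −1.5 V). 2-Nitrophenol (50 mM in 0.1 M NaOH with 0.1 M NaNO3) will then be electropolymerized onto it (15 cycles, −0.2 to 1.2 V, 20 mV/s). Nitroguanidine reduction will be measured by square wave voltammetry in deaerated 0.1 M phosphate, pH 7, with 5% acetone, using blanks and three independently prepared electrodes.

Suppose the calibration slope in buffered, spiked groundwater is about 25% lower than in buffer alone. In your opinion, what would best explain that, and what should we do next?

A lower slope means less current per added nitroguanidine, which a constant background cannot explain. Groundwater's few millimolar salts should barely change the pH or conductivity of 0.1 M phosphate, and neutral, polar nitroguanidine should remain dissolved. The electrode surface is the likelier place to lose sensitivity.

Natural organic matter could compete for that surface. At roughly 2 mg/L, diffusion would deliver several nanograms to a 3 mm disc in ten minutes, comparable to a monolayer on its outer face. Porosity provides extra area, but blocking a quarter of the readily accessible sites is plausible.

Hardness could contribute too. Roughly 1–2 mM calcium would consume only about 1% of the phosphate, yet could produce 100–300 mg/L of solid, some of it on the film. That amount should show as cloudiness after buffering.

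The film could also change with use, since its own nitro groups are reducible in the measuring range. If groundwater is always tested second, ageing could mimic a matrix effect on all three electrodes. Much of that change should occur in early scans and show in the blanks, making it less likely once the background is stable.

The best explanation is a matrix effect at the electrode, probably adsorbed organic matter, with calcium phosphate contributing in hard water. Buffer calibration would read about 25% low. The next step is to filter after buffering and use standard additions within the linear range, checking recovery against HPLC. A buffer, groundwater, buffer sequence alongside a buffer-only electrode will separate reversible suppression from lasting fouling or ageing, either of which would call for fresh films.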